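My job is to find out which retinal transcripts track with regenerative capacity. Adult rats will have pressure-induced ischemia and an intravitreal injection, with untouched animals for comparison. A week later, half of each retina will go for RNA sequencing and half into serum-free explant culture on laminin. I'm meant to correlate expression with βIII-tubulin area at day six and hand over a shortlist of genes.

My shortlist could end up tracking glia. After ischemia and injection, more glia leave the explants, including dozens that stain for tubulin where untouched tissue yields a few. How much area they add is unknown. I'll co-stain for GFAP and nuclei, code the images, and count tubulin-positive, GFAP-negative fibers crossing a complete outline 200 µm beyond the tissue. Where axons follow glia I'll trace them, because a GFAP mask would remove both. I'm relying on working practice here, rather than a measured advantage over area. I'll correlate expression with the axon counts and record glia separately.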